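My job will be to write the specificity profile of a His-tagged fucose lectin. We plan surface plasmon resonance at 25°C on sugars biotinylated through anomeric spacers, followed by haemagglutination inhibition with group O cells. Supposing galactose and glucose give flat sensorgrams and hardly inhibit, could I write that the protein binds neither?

The argument would draw its strength from two methods concurring. But concurrence is cheap if one circumstance forces the same answer from each. I remember that a fluorescent gene reporter can carry a fragment of the native protein, so the antibody meant to validate it recognises the reporter itself. They overlap whether or not the reporter is faithful.

What could force both of my negatives? The chip requires room for a spacer at the anomeric position. Inhibition requires the sugar to occupy sites that grip the red cells. A pocket elsewhere on the protein, with the anomeric hydroxyl pointing inward, meets neither requirement. I don't know that ours has one, but if so I'd exaggerate its selectivity and overlook a whole class of sites.

Either sugar could therefore be negative twice and still bind as tightly as fucose. I'll request calorimetry on all three free sugars: about 50 µM protein, twenty 2 µL injections of 20–50 mM sugar, matched buffer, and dilution heats subtracted. Flat runs get repeated at another temperature. If either binds, I'll retitrate with fucose saturating both cell and syringe, where independent binding should persist. Until then, my draft will say that their affinity in solution is undetermined.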